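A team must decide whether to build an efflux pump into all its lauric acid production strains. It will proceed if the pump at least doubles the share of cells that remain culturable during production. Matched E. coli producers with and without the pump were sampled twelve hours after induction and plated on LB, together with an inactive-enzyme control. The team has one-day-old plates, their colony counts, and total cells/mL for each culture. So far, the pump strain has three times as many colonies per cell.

Bacteria injured by their own product may need about five days to show all their colonies, and nearly identical strains can run on different schedules.

**1. Does the threefold advantage justify adopting the pump?**

It does not yet. The pump might merely hasten recovery. The other producer could catch up or even finish far ahead, although slowness alone promises nothing.

**2. What should the team do before deciding?**

It should mark the present colonies on all dilutions, store the plates at room temperature without letting them dry, and score new arrivals daily, keeping blanks alongside. Counting continues for at least five days and until all strains have had two straight days without gains. The timing is not well established, so the observed plateau governs.

**3. Which number settles the decision?**

Using final counts of 30–300, calculate each culturable fraction as colonies / (mL plated × fractional dilution × total cells/mL). Divide the pump strain's fraction by its partner's. Proceed if independent cultures support a ratio of at least two, and describe any faster recovery separately.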